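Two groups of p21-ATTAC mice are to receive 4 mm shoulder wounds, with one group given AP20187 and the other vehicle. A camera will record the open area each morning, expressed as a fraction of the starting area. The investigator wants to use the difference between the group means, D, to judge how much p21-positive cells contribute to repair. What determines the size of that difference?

As a rough model, D ≈ k × W, where k is the fraction of cells killed and W is the closure they would still have contributed after dosing. Killing requires enough caspase, so one transgene copy may leave k, and hence D, near zero. Therefore, breed homozygotes. W shrinks quickly, because stored mRNA produces p21 from about 90 minutes and the cells act early. Therefore, give 2 mg/kg just before wounding and evaluate D on days 1–3. Outcomes vary across laboratories, so check k at 24 hours as 1 − (treated/vehicle counts of dermal cells staining for p21 protein).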